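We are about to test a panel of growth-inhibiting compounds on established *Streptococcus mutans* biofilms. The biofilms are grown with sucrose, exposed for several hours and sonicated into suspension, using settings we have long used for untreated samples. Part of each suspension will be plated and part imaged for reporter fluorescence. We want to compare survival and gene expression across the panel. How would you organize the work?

A compound that inhibits growth can still make an existing biofilm stronger. Caffeine and xylitol can do so within four hours, apparently because stress induces the lectin GbpC, which attaches cells to the glucan around them. Your usual settings may therefore leave treated samples in large pieces. Expect that to overstate killing and possibly hide strongly responding cells, although these biases are reasoned rather than measured.

I would proceed in this order.

1. Screen unfamiliar compounds. Grow liquid cultures with and without each, add high-molecular-weight dextran to 100 µg/ml and swirl for up to two minutes. Faster clumping suggests more stiffening, but this link rests on few compounds, so verify it in biofilms.
2. Sonicate pilot biofilms, both treated and untreated, for 4, 8, 12 and 16 cycles.
3. View no fewer than three fields per sample under transmitted light. Sum the area of everything larger than a cell pair and divide by total cell area. This aggregated fraction undercounts thick pieces.
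4. Above all, base your routine on the condition that resists longest. Take the shortest sonication that disperses it and use that across the panel. For a 5 mm disk in 750 µl of buffered saline, begin with twelve cycles of 10 seconds on and 10 seconds off at full amplitude in an ice-cold cup horn, then adjust for your equipment.
5. Establish that every group reaches a similarly low aggregated fraction, and that controls retain their viability and fluorescence.
6. If cohesion interests you, reserve additional biofilms for the milder routine that barely disperses controls, and score the remaining aggregates.

Toughening needs a working stress pathway and may be absent when glucan is scarce. It is known from one strain background in vitro, so repeat the pilot when you change strain, dose or biofilm age.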